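A low carbon value for a soil's mineral fraction need not mean that the minerals held little. After separation in a dense sodium salt solution, rinsing removes carbon along with the salt, probably by dispersing particles and dissolving organic matter.

Similarly, flies lacking the protein parkin accumulate a marker of mitochondrial damage, yet their isolated mitochondria look nearly normal, probably because damaged ones enter discarded fractions. Each purification removes some of what it was meant to reveal.

**Worked case**

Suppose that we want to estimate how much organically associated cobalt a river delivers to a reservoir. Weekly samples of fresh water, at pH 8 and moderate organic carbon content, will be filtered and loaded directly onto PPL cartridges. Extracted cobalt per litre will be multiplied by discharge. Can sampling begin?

Here too a retained portion stands for the whole, which understates any target that favours the waste. The cartridge effluent corresponds to the soil washings: it carries away most of the organic ligands, which are charged at pH 8, together with their cobalt. Delivery would be underestimated.

Those losses can be avoided by omitting a step, whereas this one requires better capture. Adjust the filtrate to pH 2 with trace-metal-grade HCl. Although some complexes dissociate, about four times as much organic matter is retained, giving four times the cobalt and twice the copper. Copper's gain vanishes at mid-estuarine salinity. Load at most about 1 mmol carbon per gram of sorbent and, since recovery remains partial, report the flux of cobalt extractable by PPL at pH 2.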